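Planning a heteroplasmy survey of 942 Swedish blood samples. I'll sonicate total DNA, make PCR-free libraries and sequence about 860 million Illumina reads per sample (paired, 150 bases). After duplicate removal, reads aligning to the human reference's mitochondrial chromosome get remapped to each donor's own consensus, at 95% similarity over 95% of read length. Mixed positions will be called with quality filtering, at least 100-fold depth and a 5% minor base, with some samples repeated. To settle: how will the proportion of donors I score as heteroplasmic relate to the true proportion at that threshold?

The sequencing yields about 130 gigabases, or roughly 40-fold nuclear coverage. Each mitochondrial genome copy per cell therefore contributes about 20-fold depth, and 100 to 200 copies give 2,000 to 4,000-fold.

Sonication can oxidize guanine, and pooled libraries can exchange indexes, but both normally contribute well under 1% at a position, far short of 5%. Paired-end duplicate removal discards few independent molecules at these depths.

Extraction and alignment matter more. Total DNA includes nuclear insertions of mitochondrial sequence, or NUMTs. Those absent from the reference send their reads to the mitochondrial chromosome. Remapping removes old, divergent insertions, but 95% similarity allows about seven mismatches per read, so recent ones pass with excellent base quality.

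A heterozygous insertion contributes about 20 reads and a homozygous one about 40. At 4,000-fold depth this is a harmless 0.5 to 1%, but it reaches 5% at 400 to 800-fold, and sampling fluctuations carry some sites over at around 1,000-fold. Blood varies widely in mitochondrial content, and platelet loss or extraction favouring long DNA can lower it further. Among 942 samples, a tail in this range is likely. The 100-fold minimum does not exclude it, one false site misclassifies a donor, and repeats reproduce the error.

The scored proportion will therefore probably exceed the true one, plausibly by several percentage points as a rough estimate, with the excess concentrated in donors with little mitochondrial DNA. Calls should be checked against each sample's mitochondrial-to-nuclear depth ratio, known NUMT variants, linked minor alleles and mates mapping to nuclear DNA. Minor-allele counts should clearly exceed what nuclear copies could supply, and doubtful calls need confirmation by long-range mitochondrial PCR. A 10% threshold would remove most artefacts, at the cost of real heteroplasmies between 5 and 10%.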